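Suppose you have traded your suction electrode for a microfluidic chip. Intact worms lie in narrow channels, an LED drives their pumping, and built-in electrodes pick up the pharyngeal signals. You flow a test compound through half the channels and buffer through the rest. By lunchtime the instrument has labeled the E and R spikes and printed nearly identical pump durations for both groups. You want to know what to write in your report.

First ask when the instrument stopped its clock. It stopped at R, when the corpus repolarized. But the back of the pharynx, the terminal bulb, finishes afterward, and its signal is a small spike we call little r. A new chip does nothing to change that anatomy. Your compound could delay the bulb and leave the printout looking normal. Nemadipine-A, an L-type antagonist, can fool you in this way: it prolongs paced wild-type pumps when you time them to little r.

So export the waveforms, preferably paced at one hertz, because rapid pacing squeezes differences. Have a friend code the files. Then pick out little r yourself, as a recurring blip in the same direction as big R, anywhere before the next pump. Subtract the time of E, and compare worm by worm. If you can't see it, call it missing, and tell us how often that happened in each group.

Not every lab gets the same answer, so test this on your setup. Film the grinder, time it from starting to move until maximal displacement, and see whether camera and chip agree.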